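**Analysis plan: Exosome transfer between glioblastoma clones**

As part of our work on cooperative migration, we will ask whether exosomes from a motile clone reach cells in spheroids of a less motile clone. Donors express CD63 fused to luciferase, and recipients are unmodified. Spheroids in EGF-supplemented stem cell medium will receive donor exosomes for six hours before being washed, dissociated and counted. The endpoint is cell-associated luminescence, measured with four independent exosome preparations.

We will analyse direct addition. Suppression with GW4869 followed by add-back is warranted when the endpoint, such as migration, may already be saturated by recipient exosomes and growth factors. Here only donors make luciferase, so neither source can produce the measured signal.

For each preparation, we will subtract the luminescence of spheroids washed immediately after dosing from the six-hour value, with both expressed per cell. We will report the mean difference and its 95% confidence interval. A positive difference will indicate binding or uptake, without establishing any effect on movement.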